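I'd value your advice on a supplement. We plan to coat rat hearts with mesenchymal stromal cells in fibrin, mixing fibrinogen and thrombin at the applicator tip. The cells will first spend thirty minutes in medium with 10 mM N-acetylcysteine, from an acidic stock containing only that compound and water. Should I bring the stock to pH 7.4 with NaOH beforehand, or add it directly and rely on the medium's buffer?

Neutralize it beforehand is my usual advice, but adding base upstream of a cell coating calls for one check: could it set the carrier early? That happens with the self-assembling peptide PuraMatrix, which clumps at pH 7 and kills more cells. Sonicated, it spares them but falls off the heart, probably because it must finish assembling there. It is therefore used acidic.

That failure needs something in the neutralized tube that can assemble. Your stock holds a small soluble molecule, which just becomes its sodium salt. Your gel forms later, when thrombin meets fibrinogen.

Go ahead in the ordinary way, since 10 mM acid would otherwise burden the medium's buffer. Titrate fresh stock to pH 7.4, make it up to volume, filter-sterilize it and dilute it into the medium.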